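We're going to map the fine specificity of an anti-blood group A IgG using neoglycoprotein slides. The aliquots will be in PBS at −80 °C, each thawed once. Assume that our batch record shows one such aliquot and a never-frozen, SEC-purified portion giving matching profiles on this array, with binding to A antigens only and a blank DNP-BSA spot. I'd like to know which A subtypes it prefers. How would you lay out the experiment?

Use the aliquots as they are and run a standard titration. Plain PBS becomes a concern when freezing gives an IgG array signals that its unfrozen counterpart lacks, an effect that increases over repeated thaws. Your batch record already answers that question for this antibody, on this array, at the single thaw you intend. Both profiles are clean and they agree, so your routine suits it.

Thaw an aliquot and make eight threefold dilutions, starting high enough to saturate the strongest A spots. Apply each to its own subarray, with a secondary-only well alongside. Keep incubation times and scanner settings constant, and choose a gain that keeps the brightest spots within the detector's range.

Subtract background, average replicate spots, and plot signal against concentration for each A subtype. Fit apparent dissociation constants wherever the curves approach a plateau. Compare conjugates with similar linkers and glycan densities, as presentation affects apparent affinity. Report the subtypes with the lowest apparent constants as the antibody's preferred ligands.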